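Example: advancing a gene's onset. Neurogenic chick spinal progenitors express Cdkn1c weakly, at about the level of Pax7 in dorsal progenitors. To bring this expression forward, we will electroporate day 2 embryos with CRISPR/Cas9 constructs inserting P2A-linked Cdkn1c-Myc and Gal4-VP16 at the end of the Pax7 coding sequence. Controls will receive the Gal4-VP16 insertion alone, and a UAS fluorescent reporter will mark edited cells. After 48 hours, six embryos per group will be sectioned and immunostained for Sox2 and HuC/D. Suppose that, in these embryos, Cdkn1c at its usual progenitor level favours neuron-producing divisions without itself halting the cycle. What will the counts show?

Among reporter-positive cells, the Cdkn1c embryos will have a higher proportion of HuC/D-positive neurons and a lower proportion of Sox2-positive progenitors than controls, although progenitors will remain.

Dorsal progenitors now express Cdkn1c early, so they switch sooner to neuron-producing divisions, and 48 hours allows their daughters to differentiate. Could excess Cdkn1c simply force them out of the cycle? That would require strong expression, but the insert uses the endogenous Pax7 locus, whose output roughly matches normal progenitor Cdkn1c, and P2A yields about one Cdkn1c per Pax7 translated. Gal4-VP16 amplifies only the reporter and is present in both groups. The dose should therefore be near physiological, and the shift reflects earlier neurogenesis.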